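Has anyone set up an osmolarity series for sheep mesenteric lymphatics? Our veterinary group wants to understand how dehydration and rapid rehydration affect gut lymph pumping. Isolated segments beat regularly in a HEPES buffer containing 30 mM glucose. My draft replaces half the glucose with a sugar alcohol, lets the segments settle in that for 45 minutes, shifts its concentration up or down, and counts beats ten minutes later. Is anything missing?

The common approach is to treat sorbitol and mannitol as interchangeable fillers, but sorbitol can slow lymphatics in its own right. In rat diaphragm, expect to lose about a fifth of the rate at 16.5 mM and half at 33 mM, with osmolarity unchanged. Your control would be depressed and each test bath biased differently, which percent-of-baseline values cannot fix. That is not established for sheep, so choose mannitol and check it as follows.

1. **Test the glucose.** Compare beating at 30 mM and about 5 mM. Levels like yours can strongly suppress some lymphatics, including mouse popliteal vessels. Adopt a level that leaves frequency intact.

2. **Prepare a single base.** Fix salts and glucose, with osmolarity at or below your lowest target. Add mannitol in mM approximately equal to target minus measured base osmolarity, and verify every bath. Do not remove NaCl to make the dilute bath, as that can nearly stop contractions.

3. **Find your time limit.** At 37°C, record 5 minutes in glucose-only buffer, followed by 20 minutes in a mannitol control of equal osmolarity. Glucose must be non-suppressive in both. Leave other segments in glucose-only buffer, and see how long the groups agree. Rat diaphragm is dependable for only about 20 minutes.

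4. **Move the settling period.** Your 45 minutes could exhaust that limit before recording begins. Spend them in non-suppressive glucose-only buffer. Then take 5 minutes of baseline in the mannitol control and apply one test bath per segment for the time remaining.

5. **Count every minute.** Dilute baths can produce an early acceleration followed by slowing, and a ten-minute reading may miss both. Report peak and late rates against baseline and time-matched mannitol controls.

Concentrated baths do not slow every preparation, and high mannitol doses may not be wholly inert. Repeat the validation if you lengthen the exposure.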